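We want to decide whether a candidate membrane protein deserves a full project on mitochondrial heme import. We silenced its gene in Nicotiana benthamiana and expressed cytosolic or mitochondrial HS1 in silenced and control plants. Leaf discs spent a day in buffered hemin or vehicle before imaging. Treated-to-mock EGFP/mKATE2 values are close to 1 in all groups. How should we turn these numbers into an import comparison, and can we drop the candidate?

You cannot drop it on these data. To see why, follow the signal from bath to mitochondrion.

Let B be the added hemin. In a simple small-change model, cytosolic labile heme rises by uB, where u describes delivery. Mitochondrial heme rises by tuB, where t describes transfer. Because heme quenches EGFP, the treated-to-mock values are

Q_cyt = 1 − cuB and Q_mito = 1 − mtuB,

where c and m are the sensors' sensitivities. Thus (1 − Q_mito)/(1 − Q_cyt) is proportional to t, but only if the cytosol responds. When u is near zero, both values equal 1 whatever the transporter does. That is a likely outcome for discs in surfactant-free hemin, which seems to penetrate poorly. Insensitive sensors would give the same numbers, so separate these possibilities first.

1. Bypass hemin uptake with the precursor 5-aminolevulinic acid (ALA). Expose age-matched discs to 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, through about 24 hours of darkness, with hemin run in parallel.
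2. Suppress synthesis in separate discs using 0, 125, 250 and 500 µM gabaculine for 24 hours.
3. Obtain each Q by dividing the region's summed EGFP by its summed mKATE2 and normalizing to the corresponding mock. Expect ALA to reduce Q and gabaculine to increase it in cytosol and mitochondria. Plastids behave likewise, whereas nuclei hardly change.
4. Confirm that baselines are independent of expression. With opposite drug responses, this shows that the sensors work, and a flat hemin result then implicates u.
5. Compare import only once a delivery method lowers Q_cyt against its own vehicle. Surfactants remain untested, and extracted heme cannot establish u because it counts surface deposits.

ALA validates the sensors but does not itself measure t. The uptake explanation is unproven and reports from different labs conflict, so let the parallel treatments decide for your plants.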